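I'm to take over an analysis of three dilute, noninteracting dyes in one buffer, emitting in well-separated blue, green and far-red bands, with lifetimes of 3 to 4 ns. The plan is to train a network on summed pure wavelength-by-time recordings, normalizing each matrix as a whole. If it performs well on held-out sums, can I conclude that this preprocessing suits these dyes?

The test is assembled just as the training set is, and such pairs can agree through a shared defect. For that to hurt, the network must depend on something that sums have and real samples lack. With nearly identical spectra, it probably seizes on minute spectral differences that mixing fails to reproduce, which is why one would flatten every channel to equal height.

But my dyes occupy separate bands. A slight change in band shape cannot turn blue emission into red, and the relative band heights are exactly the information I need. So yes, I could draw that conclusion. I'll keep one scale factor per matrix and train as planned.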